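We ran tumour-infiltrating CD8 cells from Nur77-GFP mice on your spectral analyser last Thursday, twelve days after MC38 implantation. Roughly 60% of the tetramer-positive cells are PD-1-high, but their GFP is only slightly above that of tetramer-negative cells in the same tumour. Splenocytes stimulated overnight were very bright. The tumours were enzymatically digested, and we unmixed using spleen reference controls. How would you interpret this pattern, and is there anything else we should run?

Most likely this is real: chronically stimulated, PD-1-high cells often signal weakly through their TCR, so dim GFP doesn't mean they aren't tumour-specific. Your comparison also narrows the gap, because tetramer-negative cells include other tumour-reactive clones, and overnight stimulation gives far more GFP than you'd expect in vivo.

The main technical concern is unmixing, since tumour autofluorescence overlaps GFP and spleen controls won't capture it. Run an unstained, identically digested tumour from a GFP-negative mouse, extract its autofluorescence and unmix Thursday's files again. A fully stained aliquot will give you the true GFP floor. Digestion is a lesser worry, which you can check by processing half a reporter spleen with the same enzymes.

From the existing data, compare GFP in tetramer-positive cells with PD-1-negative, tetramer-negative cells, ideally in both tumour and spleen. Next time, add the draining node, TIM-3 and Slamf6, and keep the cells unfixed.

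The most informative extra experiment is a four to six hour restimulation with titrated peptide and fresh presenting cells, alongside draining node cells and a PMA and ionomycin control. Weak induction by peptide with a good PMA response supports dampened TCR signalling. Strong induction suggests limited antigen access or suppression within the tumour, which you could follow up by measuring GFP a day or two after PD-1 blockade.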